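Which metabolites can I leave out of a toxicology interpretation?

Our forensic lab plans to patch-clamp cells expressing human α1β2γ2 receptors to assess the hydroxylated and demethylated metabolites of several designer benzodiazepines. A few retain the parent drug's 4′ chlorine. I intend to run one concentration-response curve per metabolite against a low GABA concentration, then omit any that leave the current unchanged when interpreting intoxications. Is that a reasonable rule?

Give every apparently silent metabolite a second curve in 3000 nM flumazenil before omitting it. At this receptor, some benzodiazepines bearing a 4′ halogen look inert in the ordinary assay but cut the current by around a third with flumazenil present. Your rule would miss any metabolite that does likewise.

Cover 0.96–3000 nM in both arms, on at least four independent occasions, with GABA around EC10. Apply the metabolite ahead of GABA, and put flumazenil in both solutions for that arm. Check that it blocks diazepam, normalise to matched vehicles, and watch for responses under the GABA-plus-flumazenil level.

If you see them, give the same cells GABA, then add flumazenil, then add 3000 nM metabolite, correcting rundown against time-matched wells without metabolite. The final response should be clearly the smallest. If it only erases a flumazenil-induced increase, switch to an antagonist that leaves the baseline alone.

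This won't tell you what a patient experienced. For your interpretations, list confirmed cases as "inhibits in the presence of flumazenil", and use "no detectable modulation in this assay" only when both arms are flat.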